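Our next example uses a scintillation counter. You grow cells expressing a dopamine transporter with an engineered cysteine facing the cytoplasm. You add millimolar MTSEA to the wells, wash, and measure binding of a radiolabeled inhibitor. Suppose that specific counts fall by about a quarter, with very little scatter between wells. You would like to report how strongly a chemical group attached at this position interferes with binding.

A quick report would say that modified transporters keep three quarters of their binding, when those counts may come entirely from transporters that never reacted. The counter gives you the fraction modified multiplied by the effect of modification. MTSEA is called membrane permeant, but even millimolar amounts outside a cell do not guarantee enough inside.

So make access a variable. Run five-minute exposures to 1 μM through 5 mM MTSEA at digitonin doses from zero to above 25 μg/mL. Wash, measure binding, and subtract nonspecific counts. Divide each value by that of reagent-free wells given the same detergent dose. If inhibition deepens as digitonin rises, the membrane was limiting your result. Work at the lowest dose where it stops deepening, and confirm that detergent alone leaves good specific binding, since damaged protein and detached cells also cost you counts. Call the effect partial only when it levels off with both detergent and reagent.

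You could skip the detergent series with membrane fragments whose cytoplasmic face is already exposed. With cells, find the dose for your own line.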